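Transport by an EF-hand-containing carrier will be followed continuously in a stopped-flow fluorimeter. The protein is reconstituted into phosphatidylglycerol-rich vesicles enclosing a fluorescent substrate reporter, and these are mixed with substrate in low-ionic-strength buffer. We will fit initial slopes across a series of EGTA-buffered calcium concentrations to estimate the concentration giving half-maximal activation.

The series will contain about 1.5 mM free Mg²⁺ at every point, with totals recalculated for EGTA binding and magnesium included from reconstitution onwards. Otherwise, the lowest calcium points deprive anionic lipids of counter-ions, and recovery of the membrane could produce a convincing activation curve. We will repeat the series with the EF-hand domain deleted. A similar curve from that construct rules out attributing the response to the sensor. Membrane destabilisation is inferred from uptake assays on one carrier, so we will check reporter leakage directly in our vesicles.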